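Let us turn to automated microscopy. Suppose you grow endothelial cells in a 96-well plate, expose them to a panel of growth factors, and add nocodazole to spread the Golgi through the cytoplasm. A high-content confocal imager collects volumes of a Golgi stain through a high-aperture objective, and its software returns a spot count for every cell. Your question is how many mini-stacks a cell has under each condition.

The machine counts two attached mini-stacks as one spot, and in these cells about half the spots may be such twins. Think through the arithmetic. A hundred spots would then hold 150 stacks, so your count is a third too low, and any content you average per spot is 1.5 times the per-stack value. Twins are only about 1.2 μm long, so a generous size filter lets them through.

Instead, have the software keep twins intact and export every spot's long axis, L. Calibrate those lengths against objects of known size, because blur stretches them. Take 0.6 μm as a provisional single-stack length, l, and give each spot n = max(1, round(L/l)). The sum of n is your cell's count. If you also want molecules per stack, divide the molecules in those spots by that sum.

Reports of pairing are inconsistent, so test your own plates. Are long spots twice as bright? Are there short, doubly bright ones that could be twins seen end-on? Take parallel samples to the electron microscope to confirm both the pairs and l.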